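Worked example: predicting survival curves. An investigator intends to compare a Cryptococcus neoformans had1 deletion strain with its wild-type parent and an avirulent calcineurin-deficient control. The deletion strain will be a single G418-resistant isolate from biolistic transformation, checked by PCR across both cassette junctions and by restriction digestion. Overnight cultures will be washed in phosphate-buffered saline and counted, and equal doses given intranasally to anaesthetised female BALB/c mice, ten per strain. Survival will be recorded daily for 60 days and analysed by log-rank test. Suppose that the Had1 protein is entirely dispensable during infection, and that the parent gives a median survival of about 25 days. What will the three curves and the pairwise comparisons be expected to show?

If Had1 is dispensable, I need some other difference between the strains to separate their curves. My main candidate is the transformation itself, since bombardment can introduce extra cassette copies or unrelated mutations that junction PCR would miss. With one isolate, any such change travels with the deletion. It would, though, have to impair something important in the host enough to shift survival by several days, and most correctly targeted isolates carry nothing of that size.

I also wonder about the resistance cassette disturbing a neighbouring gene. That is possible, but the marker is generally close to neutral, and nothing here points to a sensitive neighbour. I would want a complemented strain or an independent isolate before believing any unexpected attenuation, but neither risk changes my prediction.

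I expect the parent and had1 curves to overlap, both falling with medians near 25 days and probably reaching zero well before day 60. The calcineurin-deficient strain cannot grow properly at body temperature, so its curve should stay at or near 100%, with no median reached. The log-rank test should show no significant difference between parent and had1, while each should differ strongly from the avirulent control, probably at P below 0.001.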